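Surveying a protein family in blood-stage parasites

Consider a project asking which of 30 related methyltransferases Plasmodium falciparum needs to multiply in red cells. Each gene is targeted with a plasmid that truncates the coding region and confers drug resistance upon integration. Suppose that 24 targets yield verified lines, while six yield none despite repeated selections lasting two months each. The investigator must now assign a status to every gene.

Record the six as "Undetermined (no integrants recovered)" and omit them from the essential count. Faults in a construct or locus persist through every selection, so repetition cannot establish lethality.

Allow for roughly one dispensable gene in six to fail, or about five of these 30. This rate rests on thin evidence and is best checked locally with known dispensable targets. If essential genes always fail,

P(essential | failure) = p / [p + (1 − p)f],

where p is the essential fraction and f is the failure rate among dispensable genes. With f = 1/6, the probability is 80% at p = 0.4, but only about 25% in a redundant family with p = 0.05.

Resolve each case through published, verified knockouts or conditional DiCre excision. Predictions and knockdowns alone can mislead. Confirm excision by PCR and protein loss where detectable, then follow growth against mock-treated parasites for about four cycles. Arrested proliferation earns the label "Essential". Continued proliferation earns "Dispensable in vitro", with any slowing reported separately. Both describe only asexual growth under the conditions used.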